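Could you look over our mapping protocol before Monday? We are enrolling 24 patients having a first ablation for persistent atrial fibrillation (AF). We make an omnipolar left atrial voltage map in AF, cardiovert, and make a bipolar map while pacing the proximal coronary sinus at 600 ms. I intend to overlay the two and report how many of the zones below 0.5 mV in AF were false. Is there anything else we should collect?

Yes, add a bipolar map paced at 250 ms before ablating, with the same catheter, settings and pacing site. Require 1:1 capture, and pause if blood pressure falls. Some tissue loses voltage only at fast rates, so disappearance at 600 ms cannot prove a zone false. Expect roughly nine in ten missing zones to return, though evidence is limited, so count your own.

Label AF zones fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if normal at both. Report all three, counting fixed and functional zones as reproduced.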